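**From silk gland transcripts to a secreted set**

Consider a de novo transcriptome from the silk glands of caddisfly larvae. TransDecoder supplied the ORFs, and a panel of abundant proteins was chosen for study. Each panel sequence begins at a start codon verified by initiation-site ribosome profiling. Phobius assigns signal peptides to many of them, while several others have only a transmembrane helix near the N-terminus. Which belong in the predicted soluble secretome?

A signal peptide lies at a protein's beginning, so recognizing it depends on where the supplied sequence begins. If TransDecoder starts too early, the hydrophobic core shifts inward and Phobius can mistake it for a membrane helix. It follows that uncertain starts warrant trimming to the methionine just upstream of the helix and predicting again.

Here, however, the starts were verified experimentally, so there are no spurious residues to remove. Trimming could only make real anchors look cleavable. Filter as usual, keeping proteins with a signal peptide and no transmembrane helix.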